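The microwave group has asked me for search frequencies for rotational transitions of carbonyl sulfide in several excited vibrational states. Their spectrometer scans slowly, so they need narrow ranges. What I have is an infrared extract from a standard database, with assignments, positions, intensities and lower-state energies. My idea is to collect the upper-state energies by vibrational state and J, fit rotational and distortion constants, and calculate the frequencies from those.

The frequencies depend on the constants, and the constants depend on each energy sitting at the right J. I would be taking that J from a P/Q/R letter, which can be wrong on many otherwise correct records. With a rotational constant B near 0.2 cm⁻¹, one misplaced point at J = 30 is off by 2BJ, or about 12 cm⁻¹, enough to ruin the fit. Medians won't save a group dominated by such points.

So the fit waits. I'll find the parent list from the reference codes and identify fully assigned lines by exact lower state, position to 0.005 cm⁻¹ and intensity to a factor of two, using the same temperature and abundance and checking that matches are unique. Where upper labels conflict, I'll see which allowed trusted level, at J″ − 1, J″ or J″ + 1, equals E″ + ν, and record the corrected branch and parity alongside the old ones. Then I'll group and fit, using empirical positions only.

I know of this fault only in another molecule. If my count of conflicts is negligible, my original plan stands.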